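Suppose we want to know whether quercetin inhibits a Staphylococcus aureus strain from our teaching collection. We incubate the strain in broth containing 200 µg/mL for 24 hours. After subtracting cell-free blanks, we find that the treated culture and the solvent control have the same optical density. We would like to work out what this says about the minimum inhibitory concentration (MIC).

Optical density combines cells and background, so relative growth is G(c) = (test − compound blank)/(solvent control − medium blank).

Deducing "MIC > 200" from G(200) = 1 requires that G never rise with concentration. Yet some flavonols permit growth again at two to four times their MIC, so ours remains undetermined.

A window can span one dilution, which dictates twofold steps. Other flavonols need high doses or kill without regrowth, so cover about 8–512 µg/mL. Read every well and take the lowest reproducibly growth-free concentration, noting growth above it. Labs' findings differ, so check each strain yourself.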